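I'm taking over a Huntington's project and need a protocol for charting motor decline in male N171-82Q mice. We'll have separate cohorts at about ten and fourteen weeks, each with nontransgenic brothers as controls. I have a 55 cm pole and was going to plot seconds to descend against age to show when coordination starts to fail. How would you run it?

Establish what descent time means at each age by pairing it with error scoring and a rotarod test. These mice can be faster than controls at ten weeks, when they already fall early from the rod, whereas males can be slower by fourteen. Your plot alone could therefore date the onset too late. Labs get differing results, so verify both directions on your pole.

Give each cohort identical training and test at the same time of day. Film the descents and ask a blinded colleague to score seconds, pauses, slips, slides and falls. Get rotarod latencies from those same males, since slips alone may miss early impairment. Analyze the ages separately with two-sided tests.

Where mutants are faster, repeat the comparison with sliding trials omitted, and separately with pauses taken out. The advantage disappearing points to sliding in the first case and more pausing by controls in the second. Where mutants remain slower without pauses, read that as impairment.

Plot all the measures together, and report impairment from the earliest age at which errors or the rotarod show it.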